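Mutating GDF15's usual cleavage site is supposed to keep this secreted protein in its precursor form. I read that Caco-2 cells release mature-sized protein anyway, possibly by cutting nearby, so its effects could be miscredited to the precursor. My takeaway is that one substitution can disable something in one context and leave it working elsewhere.

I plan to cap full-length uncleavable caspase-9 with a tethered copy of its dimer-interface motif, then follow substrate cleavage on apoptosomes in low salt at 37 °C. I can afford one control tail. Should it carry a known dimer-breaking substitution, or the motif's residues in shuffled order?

The first option again trusts a small change to give zero in new surroundings, where leftover function may be plenty. My leftover would probably be weak binding, amplified by the tether, so hunting for backup cleavage sites won't help. On apoptosomes in low salt, the point-mutant tail can silence this enzyme, and I would wrongly blame fusion itself. Stronger dimerization is no protection, because it may strengthen tail binding too.

I'll order the scramble, with the same composition and linker and its key contacts out of register. I'll run it beside unfused and native-tail proteins at equal concentrations in that exact reaction, and call the block specific only if the native tail inhibits while the scramble matches unfused enzyme.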